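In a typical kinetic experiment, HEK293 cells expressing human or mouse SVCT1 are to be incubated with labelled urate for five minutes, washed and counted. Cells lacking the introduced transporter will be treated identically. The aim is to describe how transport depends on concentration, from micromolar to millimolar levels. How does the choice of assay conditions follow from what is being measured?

Begin by comparing uptake of 10 µM urate at pH 7.4 and pH 10, at equal sodium, verifying that pH and cell integrity hold. Millimolar urate dissolves poorly in the first buffer and adequately in the second, and ionisation alone cannot say whether transport will survive the change.

To see what this tests, let U be urate accumulated per milligram of protein in time t. While accumulation is linear,

v = (U in expressing cells − U in controls)/t = Vmax × S/(Km + S).

At tracer concentration, S is negligible in the denominator, so

v(pH 10)/v(pH 7.4) ≈ a/b,

where a and b are the factors by which alkali changes Vmax and Km. For these transporters the quotient can be close to one. That gives a ≈ b, but whether both constants are unchanged or their changes cancel is unknown. The comparison thus establishes usable activity without establishing the neutral Km.

If the quotient is near one and the cells are sound, fit a series reaching 1.5 mM in Krebs–Ringer with 20 mM CAPS at pH 10, and attach that pH to the constants. Otherwise, report v/S for soluble concentrations at pH 7.4.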